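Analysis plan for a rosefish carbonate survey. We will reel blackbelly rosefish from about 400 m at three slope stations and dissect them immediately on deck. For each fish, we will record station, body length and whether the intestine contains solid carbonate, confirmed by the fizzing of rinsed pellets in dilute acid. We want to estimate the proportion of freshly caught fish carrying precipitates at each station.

Sampling time would be a concern if we were estimating resting fluid ions or osmolality. Anterior fluid from newly landed rosefish is much richer in Na⁺ and more concentrated overall than fluid from recovered fish, so that question would require chilled holding and a check for capture effects.

Our outcome, however, is the presence of a solid in freshly caught animals. Deck dissection observes exactly that, and no fluid concentration enters the analysis.

We will open the whole intestine of every fish and apply the same search and acid confirmation at all stations. Fish whose intestinal contents are spilled during dissection will be recorded as unscorable and counted separately. Prevalence will be the number positive divided by the number scored, reported by station with a 95% Wilson interval. If both positive and negative fish are sufficiently common, we will fit a logistic regression with station and body length as predictors. Otherwise, we will present the proportions alone.

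All fish will therefore be scored on deck, with no recovery group.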